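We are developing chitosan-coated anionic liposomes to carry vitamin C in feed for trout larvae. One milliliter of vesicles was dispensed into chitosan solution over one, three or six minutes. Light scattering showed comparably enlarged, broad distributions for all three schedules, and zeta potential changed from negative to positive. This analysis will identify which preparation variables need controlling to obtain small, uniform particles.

All three schedules may cause similar aggregation, probably because newly positive vesicles bind negative latecomers. We will therefore compare replicate slow additions with a four-second addition and a single rapid injection, each into vigorously stirred excess chitosan. Conditions will be ranked by size and polydispersity relative to uncoated vesicles. Rate will be declared unimportant only if the fastest delivery also brings no improvement. The benefit for chitosan is unproven. If aggregation persists, we will test both lower and higher chitosan concentrations, since too little promotes clumping and too much can broaden the distribution.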